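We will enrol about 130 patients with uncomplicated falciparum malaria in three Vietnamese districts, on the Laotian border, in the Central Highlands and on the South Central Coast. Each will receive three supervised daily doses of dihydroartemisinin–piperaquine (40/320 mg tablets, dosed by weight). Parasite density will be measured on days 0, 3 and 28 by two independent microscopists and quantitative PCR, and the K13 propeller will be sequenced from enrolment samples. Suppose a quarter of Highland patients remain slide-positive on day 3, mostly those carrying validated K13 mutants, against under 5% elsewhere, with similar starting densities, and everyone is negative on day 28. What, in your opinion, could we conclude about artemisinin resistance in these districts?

Consider what a parasite experiences under this regimen. Each dose brings a pulse of dihydroartemisinin that fades with a half-life of roughly an hour. A susceptible young ring digests haemoglobin, activates the drug with the released haem, dies and is removed by the spleen. A K13 mutant ring takes up less haemoglobin, activates less drug and more often outlasts the pulse. Survivors mature, sequester and release new rings, so a slide at 72 hours is more likely to be positive.

Those parasites also meet piperaquine, so could resistance to it explain their persistence? It would have to be a major determinant of early clearance, but piperaquine acts mainly on older stages with an active digestive vacuole. An artemisinin-sensitive population already falls roughly ten-thousandfold per 48-hour cycle, usually enough to clear the slide by day 3 however well the partner works. Piperaquine resistance may accompany K13 mutations, but it is unlikely to create a fivefold or greater gap in positivity. Weaker immunity in the Highlands could also slow removal a little, but would not explain why persistence follows genotype within that district.

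After the last pulse, survivors face only piperaquine, which declines over weeks. They can remain below even PCR detection until levels fall enough for regrowth, sometimes after day 28.

You could therefore conclude that artemisinin partial resistance is present in the Highland district. Day 3 positivity of 25% is well above the 10% warning threshold, starting densities are comparable, and validated K13 mutations in the slow-clearing patients supply the confirmation. The other two districts show no comparable clinical signal, although roughly 40 patients each cannot exclude resistance at low frequency. The combination remained effective through day 28, and follow-up to day 42 would be needed to assess late recrudescence.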